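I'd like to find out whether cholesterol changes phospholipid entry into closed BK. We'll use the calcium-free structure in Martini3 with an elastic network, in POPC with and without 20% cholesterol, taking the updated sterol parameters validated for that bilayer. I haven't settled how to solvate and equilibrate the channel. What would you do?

Sterol parameters would be most people's first concern, but yours are validated for this membrane.

What catches my attention is that you're testing a variable on a flexible cavity modelled as nearly rigid. Such a cavity may never reach its natural state, and a variable that matters in one state may be irrelevant in another.

Closed BK usually dewets atomistically, whereas Martini3 can leave it full of water, perhaps because the network restricts its lining. You could underestimate entry and credit cholesterol with an effect confined to wet pores. Phospholipid composition effects can vanish on drying; for cholesterol, that remains to be checked.

So set hydration yourself, with four systems: each membrane, wet and dry. Solvate all of them, then remove cavity water from the dry pair. Centre a water-repelling sphere on a ring of pore-lining backbone beads, starting at a radius of 1.1 nm, and confirm in short runs that nothing else dries. Give all four 1 kJ/mol/nm² backbone restraints, sample tens of microseconds each, and quote two cholesterol effects, one per hydration state.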